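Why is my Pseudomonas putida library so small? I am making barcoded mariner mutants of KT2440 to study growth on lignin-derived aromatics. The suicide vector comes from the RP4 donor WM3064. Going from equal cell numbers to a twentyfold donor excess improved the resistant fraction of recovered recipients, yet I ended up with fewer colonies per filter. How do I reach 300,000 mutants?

Best answer: Your colony count is the number of surviving recipients multiplied by the fraction edited, so the fraction can rise while the count falls. Natural RP4 makes an entry-exclusion protein in its new host that limits further mating. Standard suicide vectors lack it, and excess donors can keep engaging recipients until they die. This is lethal zygosis, and adding more donors would worsen it. Here is how to test for it and fix it.

1. Most importantly, add RP4 trbK to the transferred DNA, with a promoter and ribosome-binding site that work in P. putida. It takes a few hundred bases. A copy that stays in the donor cannot protect recipients.
2. Pick its location. Inside the transposon is the established position, but it stays in every mutant and could affect your fitness assays or later RP4 matings. Backbone protection should be transient and is unproven, so compare both.
3. Remove or methylate any sites your recipient restricts, and avoid any CRISPR targets. A cell that destroys the DNA makes no TrbK and remains exposed.
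4. Run both the original and the trbK vector at 1:1, 10:1 and 20:1, in triplicate, with constant recipient input and mating time. Include donor-free filters.
5. Plate without diaminopimelic acid to eliminate WM3064, both with and without your selective antibiotic. Survival is viable recipients divided by viable recipients on the donor-free filter. If it falls with donor excess and recovers with trbK, you have your diagnosis. Choose by edited cells per filter, and reduce the ratio or time if losses remain.
6. Once survival is secure, tune transposase expression, since protection may only stop the decline. Count unique barcodes to confirm the gain and decide how many filters to pool.

The host range of protection is unknown, and editing benefits above 10:1 are untested, so let step 4 decide before you scale up.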